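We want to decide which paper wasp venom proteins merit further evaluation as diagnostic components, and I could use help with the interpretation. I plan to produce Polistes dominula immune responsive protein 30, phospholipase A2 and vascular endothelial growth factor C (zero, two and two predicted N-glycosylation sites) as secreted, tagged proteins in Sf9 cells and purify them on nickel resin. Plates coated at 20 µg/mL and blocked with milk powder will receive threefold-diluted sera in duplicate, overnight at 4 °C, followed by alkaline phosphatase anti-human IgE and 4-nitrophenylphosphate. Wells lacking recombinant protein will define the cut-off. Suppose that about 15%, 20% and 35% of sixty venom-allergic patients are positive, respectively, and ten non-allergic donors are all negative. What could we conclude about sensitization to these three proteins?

Your two proteins with glycosylation sites will probably acquire sugars during secretion and carry them onto the plate, so I considered whether IgE against core α1,3-fucose could explain their higher rates. Sf9 cells, unlike High Five cells, add very little of this determinant, making that unlikely. The 15% response to the protein without sites also points to peptide recognition.

Nickel purification can carry over host proteins, but a dominant shared contaminant or tag response would tend to make the same sera positive on all three, which you can check in your data. Your blanks cover binding to milk, and the negative donors argue against general stickiness.

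You could reasonably conclude that about 9, 12 and 21 of your sixty patients have IgE recognizing these proteins, most likely through protein epitopes. All three are candidate minor allergens in this cohort, with vascular endothelial growth factor C the first to pursue, although the ranking is provisional. None is sensitive enough alone, and binding does not establish clinical relevance or primary Polistes sensitization. I would next test basophil activation, cross-reactivity with Vespula and honeybee venoms, and whether they identify patients missed by Pol d 5.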